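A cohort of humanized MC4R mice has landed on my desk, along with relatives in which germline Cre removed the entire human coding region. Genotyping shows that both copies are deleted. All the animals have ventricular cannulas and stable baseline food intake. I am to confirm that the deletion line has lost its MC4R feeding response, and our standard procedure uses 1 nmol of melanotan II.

Most people would give the standard strong dose and compare intake with vehicle. Before doing so, I should ask whether that could conceal what I am looking for.

Strong doses mislead when a receptor is present but less sensitive, because extra agonist makes up for lost potency. If I were asking whether human MC4R matches mouse MC4R, I would pair a barely effective dose of α-MSH with a larger one. These animals, however, lack the whole coding region. No amount of agonist can activate an absent receptor, and complete loss is all I have been asked to confirm. The standard dose suits that job because it gives the intact animals a large, clear response.

I will give vehicle and 1 nmol melanotan II to both lines two hours before darkness, weigh food over five hours, and scale intake to each animal's baseline. Then I will test the genotype-by-treatment interaction. I expect strong suppression in the intact line and little in the deletion line. No low-dose series is needed.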